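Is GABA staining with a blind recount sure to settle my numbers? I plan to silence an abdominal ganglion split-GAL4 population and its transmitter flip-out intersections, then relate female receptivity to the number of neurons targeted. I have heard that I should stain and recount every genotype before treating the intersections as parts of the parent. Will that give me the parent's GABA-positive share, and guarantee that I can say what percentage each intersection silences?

Yes, it gives you the parent's GABA-positive share. Divide the parent's double-positive cells by all its reporter cells. Both numbers come from the same ganglia, so that fraction is valid.

It cannot guarantee the percentage silenced, because counts do not identify cells. The concern is real, since a female abdominal line can yield Cha, Gad1 and VGlut counts whose total approaches double its own.

Take roughly six ganglia from the parent and from each of those intersections. Label the reporter, nuclei and GABA (1:100), keep acquisition settings constant, and code the images before counting. Score reporter cells with and without GABA separately, as some Gad1 intersection cells fail to stain. Within each class, add the intersections and compare the total with the recounted parent.

A clear excess in either class means you should not call them subsets. A fit in both makes containment plausible, but different cells could produce the same totals.

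For your paper, plot receptivity against each genotype's own cell count, show spread and animal numbers, and make the parent's GABA-positive share your only anatomical percentage.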